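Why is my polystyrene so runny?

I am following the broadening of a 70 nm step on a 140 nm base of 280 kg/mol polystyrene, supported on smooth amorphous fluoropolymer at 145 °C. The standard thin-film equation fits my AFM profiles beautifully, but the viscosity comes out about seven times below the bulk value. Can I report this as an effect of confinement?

Best answer: Not yet, because slip predicts that factor. Even in slow levelling, polystyrene above roughly 100 kg/mol has a slip length b near 300–350 nm on this coating. The scale is monomer size times monomers between entanglements, and only short chains give tens of nanometres. A no-slip fit divides viscosity by about 1 + 3b/h₀. Your h₀, the base plus half the step, is 175 nm, giving nearly seven. Anneal an identical film on bare silicon alongside yours, take the viscosity from that, and then fit only b on the fluoropolymer.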